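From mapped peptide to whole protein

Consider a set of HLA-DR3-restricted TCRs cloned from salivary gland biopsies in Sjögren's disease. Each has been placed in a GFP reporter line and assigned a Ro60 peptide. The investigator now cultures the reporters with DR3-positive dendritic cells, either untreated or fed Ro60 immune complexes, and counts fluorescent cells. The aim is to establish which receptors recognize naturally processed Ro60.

Give both untreated and loaded presenters anti-HLA-DR or its isotype at 10 µg/mL. Because dendritic cells express Ro60, an autoreactive receptor may respond without feeding and so fail a fold-change criterion. In untreated wells, subtract the GFP-positive percentage under blockade from that under isotype. If the difference exceeds assay noise, retain the receptor and measure loaded minus untreated on the donor's monocytes, where background may be lower. Blockade demonstrates only HLA dependence. Assigning the signal to endogenous Ro60 requires knockdown and further donors sharing only the restricting allele.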